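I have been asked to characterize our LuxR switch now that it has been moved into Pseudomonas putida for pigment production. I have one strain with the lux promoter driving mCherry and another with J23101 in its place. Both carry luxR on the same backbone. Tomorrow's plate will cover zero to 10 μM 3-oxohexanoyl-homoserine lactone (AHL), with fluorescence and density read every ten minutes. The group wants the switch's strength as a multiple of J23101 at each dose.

The natural first move is to dose both strains alike and divide neighboring wells. But that assumes J23101 ignores the treatment. In E. coli, LuxR plus AHL can repress it, even at nanomolar doses, and losing half the denominator would double my answer. The evidence is narrow and I don't know whether it carries over to P. putida, so I will choose a denominator that works either way.

My reference keeps luxR, to match the burden, and gets solvent only. After subtracting backgrounds from fluorescence F and density OD, I will average S = (dF/dt)/OD over exponential growth. Relative Promoter Units are then S(switch at each dose)/S(solvent-only reference), and I will state that reference condition in the legend.

Spare wells can tell me what this host does. I will grow J23101 with and without luxR, each with and without AHL, alongside a second constitutive promoter such as PlacIQ. A fall confined to J23101 that needs both components means specific repression, while a fall in both promoters suggests something global. The reference wells containing both LuxR and AHL serve only that diagnosis.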